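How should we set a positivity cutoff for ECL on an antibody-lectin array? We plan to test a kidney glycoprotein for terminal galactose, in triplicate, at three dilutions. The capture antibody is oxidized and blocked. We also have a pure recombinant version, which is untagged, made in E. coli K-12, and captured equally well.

Best answer: Your obvious blank is a substitute lacking the target, and if such a substitute attracts the probe by another route, real signal gets discounted. Virus particles missing their envelope protein can stick to bacteria, probably through other glycoproteins, and so make specific capture look weak.

Similarly, yeast-made protein showing only high-mannose N-glycans can bind ECL, GSL-1 and EEL, and push cutoffs above true positives. Labs differ on this, so check any yeast blank before use. But the suspected route needs glycans, and ordinary E. coli doesn't glycosylate your protein.

Use the recombinant as your negative. Run replicate wells at capture matched to the kidney samples, set the cutoff at their mean plus three standard deviations, and score the dilutions where signal still rises with input.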